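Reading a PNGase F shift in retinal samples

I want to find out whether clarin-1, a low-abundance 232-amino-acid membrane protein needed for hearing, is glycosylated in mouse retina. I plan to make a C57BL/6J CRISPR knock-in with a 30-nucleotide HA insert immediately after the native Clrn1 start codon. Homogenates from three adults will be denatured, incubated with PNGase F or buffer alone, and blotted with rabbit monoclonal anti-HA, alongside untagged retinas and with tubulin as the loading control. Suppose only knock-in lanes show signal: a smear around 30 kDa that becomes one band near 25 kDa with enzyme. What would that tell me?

Let's work out what the enzyme needs. PNGase F digestion is most straightforward on soluble glycoproteins, and relies on an unfolded, accessible substrate whose N-glycans lack core α1,3-fucose. Mouse glycans meet that last requirement. Clarin-1 has four membrane-spanning segments, so we might worry that it aggregates during denaturation or migrates oddly. But serious aggregation would leave material high in the gel or resistant to digestion, and we see complete conversion to one band. We expect roughly 27 kDa for the tagged polypeptide, and running near 25 kDa is unremarkable for a hydrophobic protein.

Could the tag make our protein a poor stand-in? Ten extra residues might affect trafficking or function, but to overturn our conclusion they would have to cause glycosylation of a protein that normally has none. HA contains no N-glycosylation sequon, and it sits on the predicted cytoplasmic end, across the membrane from clarin-1's own site in the first extracellular loop. That loop should enter the ER lumen with or without the tag. A disruption of membrane insertion would more likely prevent glycosylation than create it. Hearing tests would matter for claims about function, but this inference doesn't depend on them.

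We could also ask whether the lower band is a degradation product or an unrelated protein. The buffer-only sample shares the incubation, so retinal proteases would act there too, and blank untagged lanes argue against cross-reactivity, including mouse immunoglobulin light chain near 25 kDa. A smear sharpening to about the expected polypeptide size is just what removing heterogeneous glycans should produce.

So we can conclude that clarin-1 expressed from its own locus is N-glycosylated in adult mouse retina. Essentially all the detectable protein carries glycan, which accounts for the smear and roughly 5 kDa of apparent mass. The shift alone doesn't identify the attachment site or the glycan structures.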